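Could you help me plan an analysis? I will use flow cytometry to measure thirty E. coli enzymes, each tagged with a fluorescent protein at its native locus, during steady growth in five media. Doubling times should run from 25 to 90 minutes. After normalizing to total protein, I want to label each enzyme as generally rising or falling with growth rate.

Your series alone cannot settle those labels. In E. coli proteomics and ribosome profiling, a gene's slope against growth rate often changes sign between datasets, so check whether your fluorescence slopes hold elsewhere. Add media if possible, and collect independent wild-type, steady-state datasets. Regress log expression on growth rate within each, then compare signs and sizes for every enzyme. Label those that agree. For the others, show every slope, calling a direction seen only once unconfirmed, even in your media. Describe any combined slope as a weighted average of those sources.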